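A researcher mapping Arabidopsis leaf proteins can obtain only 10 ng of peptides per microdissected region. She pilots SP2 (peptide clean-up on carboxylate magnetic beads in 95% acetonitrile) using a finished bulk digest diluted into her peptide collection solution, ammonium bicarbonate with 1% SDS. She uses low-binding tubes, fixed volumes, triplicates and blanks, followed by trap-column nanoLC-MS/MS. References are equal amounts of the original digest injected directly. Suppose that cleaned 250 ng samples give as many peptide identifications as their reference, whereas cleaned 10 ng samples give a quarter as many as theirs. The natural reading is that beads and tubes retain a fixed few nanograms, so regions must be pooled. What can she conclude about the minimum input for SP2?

A fixed loss fits the pattern, since losing several nanograms would barely affect 250 ng but would consume much of 10 ng. Using a finished digest removes extraction and digestion as explanations, and the matched reference accounts for the instrument identifying fewer peptides at low load. Triplicates make a single handling accident unlikely.

However, the cleaned samples differ from their references in more than contact with beads and tubes. Only they were placed in 1% SDS. Every 10 µL of that solution contains 100 µg of detergent, so even 99.9% removal would leave 100 ng, ten times the smaller peptide input. Residual SDS can disturb chromatography and suppress ionization, and a reversed-phase trap cannot be relied on to remove it because it retains the detergent too. With fixed volumes, carryover should be similar at both inputs.

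The success at 250 ng does not exclude this. At that load, identifications may be near a plateau, so signals could fall substantially while remaining identifiable. The same suppression at 10 ng could push most peptides below the threshold. A constant percentage loss could hide in the same way, so a quarter of the identifications does not mean that a quarter of the material was recovered. The blanks do not settle the matter either, because they contain no peptides whose signal could be suppressed.

These explanations call for different remedies. If peptides are lost to surfaces, pooling may be necessary. If they are recovered but poorly detected, better washing or less SDS could rescue single regions, and pooling would sacrifice spatial resolution unnecessarily.

One comparison would separate them. She should take peptide-free collection solution through SP2, add 10 ng of digest to the final eluate, and run it alongside the direct reference and a normally cleaned 10 ng sample, comparing the intensities of shared peptides. If the spiked eluate matches the reference, the deficit arises from loss during clean-up. If it resembles the cleaned sample, carryover is the main problem, and an intermediate result would implicate both.

For now, she can conclude only that this workflow performs poorly at 10 ng from 1% SDS. She has not established a minimum input for SP2, and should run the spiked-eluate comparison before deciding to pool regions.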